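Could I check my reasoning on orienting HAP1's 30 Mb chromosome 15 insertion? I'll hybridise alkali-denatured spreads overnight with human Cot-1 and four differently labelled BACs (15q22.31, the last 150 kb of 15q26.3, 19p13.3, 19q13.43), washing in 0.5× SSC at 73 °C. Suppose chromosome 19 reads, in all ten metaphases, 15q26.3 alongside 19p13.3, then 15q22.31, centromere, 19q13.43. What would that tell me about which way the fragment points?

At face value, that order puts the fragment in 19p with its distal end towards the telomere. But do both chromosome 15 probes lie within it? Band 15q22.31 is at roughly 65 Mb and the chromosome ends near 102 Mb, so a continuous 30 Mb piece can't contain both. HAP1's fragment spans roughly 61–89 Mb, well short of 15q26.3.

Why would that probe light up, then? The last 150 kb of 15q contains subtelomeric duplications shared with other chromosome ends, including 19p. Cot-1 blocks such low-copy sequences poorly, and near-identical copies will survive your wash. A signal beside 19p13.3 is therefore most likely native chromosome 19 sequence, and it would recur in all ten metaphases. I'd expect it on normal spreads too.

That leaves 15q22.31 as your only landmark inside the insertion, which gives position without direction. So this pattern wouldn't tell you which way the fragment points. To find out, replace the terminal probe with a single-copy BAC inside the distal end, around 15q25.3, and read its order against 15q22.31.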